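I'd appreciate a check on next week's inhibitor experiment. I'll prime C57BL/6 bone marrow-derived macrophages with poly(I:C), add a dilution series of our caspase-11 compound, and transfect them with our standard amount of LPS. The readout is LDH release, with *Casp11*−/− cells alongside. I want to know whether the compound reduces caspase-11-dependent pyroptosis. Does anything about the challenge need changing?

Your challenge is fine. LPS dose becomes a trap in mouse survival studies, where primed animals need TLR4 to die below about 25 mg/kg and a TLR4 blocker can resemble a caspase-11 inhibitor. You are transfecting macrophages that are already primed, and their pyroptosis does not require TLR4. Extra LPS would therefore remove no ambiguity. Include vehicle, mock-transfected, compound-only and full-lysis wells, use the knockout cells to confirm caspase-11 dependence, and run the plate with your standard amount.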